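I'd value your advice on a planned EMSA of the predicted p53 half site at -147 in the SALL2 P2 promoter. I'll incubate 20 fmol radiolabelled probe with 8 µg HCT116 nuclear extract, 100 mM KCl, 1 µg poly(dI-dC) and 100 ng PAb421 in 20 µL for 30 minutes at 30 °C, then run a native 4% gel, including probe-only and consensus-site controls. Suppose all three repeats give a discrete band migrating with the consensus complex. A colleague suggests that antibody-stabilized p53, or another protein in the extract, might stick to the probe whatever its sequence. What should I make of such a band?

Let's go through what each ingredient does to p53. Its sequence-independent DNA binding comes largely from its basic C-terminal tail, which is where PAb421 binds. The antibody therefore suppresses that stickiness while favouring recognition by the core domain. It also adds mass and may stabilize a weak complex, so we are measuring binding under helpful conditions.

Next we have 20 fmol of probe, roughly 0.4 ng for a 30-mer, against 1 µg of poly(dI-dC). That is an excess of a few thousandfold, and 100 mM KCl further weakens casual electrostatic contacts. The radiolabel leaves the DNA chemically much the same, half an hour at 30 °C is tolerable for wild-type p53, and electrophoresis tends to lose weak complexes.

Could another protein survive all that? The best candidate is Ku, which is abundant and binds the ends of any duplex. However, a p53 tetramer carrying antibody is roughly 350 kDa or more and should run well behind a single Ku complex. A lane without antibody would confirm that we have picked the right consensus band. Comigration is also reasonable for a half site, because p53 can bind as a tetramer with one dimer making the specific contacts.

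We should therefore read the band as probable sequence-dependent binding of p53 to the SALL2 probe, with indiscriminate sticking the less likely explanation. To assign it to the -147 element, we would mutate the core C and G and expect the band to fade. The result supports antibody-assisted binding in vitro, leaving occupancy and regulation in cells to be shown.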